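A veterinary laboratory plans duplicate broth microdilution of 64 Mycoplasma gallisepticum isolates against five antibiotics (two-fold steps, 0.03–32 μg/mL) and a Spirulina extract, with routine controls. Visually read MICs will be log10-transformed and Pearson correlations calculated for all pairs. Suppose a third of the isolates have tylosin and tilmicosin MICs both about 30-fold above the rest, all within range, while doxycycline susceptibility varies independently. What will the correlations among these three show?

The correlations depend on how the shared shift compares with the scatter in each measurement. A 30-fold increase is about five doubling dilutions, or 1.48 log10 units. With a third of the isolates shifted, the variance between groups is 1/3 × 2/3 × 1.48², or about 0.49. Tylosin and tilmicosin share all of this variance because the same isolates are elevated for both.

Two-fold steps and visual reading add noise that could weaken the correlation. One dilution is 0.30 log10 units, so a rough within-group standard deviation of 0.2–0.3, including biological variation, contributes a variance of 0.04–0.09. If that scatter is independent between drugs, the correlation is 0.49 divided by 0.53–0.58, or roughly 0.85–0.92. Pulling it down to 0.5 would require scatter of more than two dilutions, well beyond ordinary controlled microdilution. Compression at the ends of the series is not a concern, because the range spans ten doublings and the MICs lie within it.

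The two-cluster distribution also departs from the normality assumed by conventional Pearson confidence intervals. However, about 21 isolates against 43 is a substantial division rather than a few influential outliers, and the coefficient remains a valid description. It will mainly reflect group membership and need not imply tight tracking within either group.

Tylosin and tilmicosin should therefore show a strong, clearly significant positive correlation of roughly 0.9, consistent with cross-resistance between two macrolides sharing a ribosomal binding site. Doxycycline should correlate near zero with each. With 64 isolates, the sampling standard error is about 0.13, so those two coefficients will usually fall within ±0.25 and will resemble each other because the macrolide MICs are so closely linked.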